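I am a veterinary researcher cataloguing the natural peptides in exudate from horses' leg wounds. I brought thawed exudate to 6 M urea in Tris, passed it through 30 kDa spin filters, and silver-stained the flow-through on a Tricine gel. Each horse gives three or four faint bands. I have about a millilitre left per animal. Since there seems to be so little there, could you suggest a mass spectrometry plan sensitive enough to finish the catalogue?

Re-extract before you book the instrument. Urea alone brings wound peptides through these filters poorly, possibly because they cling to retained proteins or the membrane. The mass spectrometer cannot identify material that stayed behind.

Take three 100 µL portions from one horse and add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Leave one as your reference, include RapiGest at 0.05% final in the second, and include trifluoroacetic acid at 0.1% in the third. After 30 minutes at room temperature, spin them through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Wash each filter with 100 µL of its own buffer and combine the wash with its filtrate.

Silver-stain about 22 µL of each. Extra bands with either additive mean that your extraction was limiting. Then analyse desalted, undigested portions by LC-MS/MS and adopt the buffer that gives the most unique peptides.

The evidence for these conditions is limited, so this check matters for horses. For now, label your bands as what urea alone recovered.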